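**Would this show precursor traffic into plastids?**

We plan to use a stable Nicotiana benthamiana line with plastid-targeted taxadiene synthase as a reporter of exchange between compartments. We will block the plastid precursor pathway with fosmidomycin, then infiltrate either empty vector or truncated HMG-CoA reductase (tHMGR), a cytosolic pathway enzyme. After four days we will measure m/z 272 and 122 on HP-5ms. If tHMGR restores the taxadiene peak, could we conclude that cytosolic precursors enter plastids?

**Best answer**

Your argument needs the returning peak to contain the same substance as the one that disappeared. A separation cannot promise that, because compounds that travel together are recorded as one. Antibody fragments purified from cow plasma illustrate this: a tidy peak on a sizing column can conceal the animal's own light chains.

Your host contributes molecules too. With real taxadiene suppressed, one of them could supply nearly the whole signal, and you would infer transport where none had occurred.

In N. benthamiana, HMGR raises a native compound that elutes roughly 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. The truncated enzyme is especially effective, so suspect this first.

Give wild-type plants the same inhibitor and tHMGR treatment, since your stable line cannot provide a synthase-free control. Scan m/z 30–300, and overlay 272 and 122 with the interferent's distinguishing ions, 218, 203, 175 and 147. Consider exchange only if a separated peak with taxadiene's full spectrum recovers, and is absent from the wild type. If the compounds stay merged, report the rescue as undetermined.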